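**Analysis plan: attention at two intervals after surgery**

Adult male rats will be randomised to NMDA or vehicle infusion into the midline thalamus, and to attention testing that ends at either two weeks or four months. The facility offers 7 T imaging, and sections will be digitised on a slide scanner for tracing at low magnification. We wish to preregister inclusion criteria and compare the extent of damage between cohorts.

**Volume measure.** Both cohorts will be measured with the neuronal marker NeuN. Cresyl violet traced at low magnification yields roughly half the NeuN volume and reads smaller after months, which could create an apparent cohort difference. We will outline the NeuN-free zone on every fourth 40 µm section and multiply summed areas by 0.16 mm, sampling more densely if the coefficient of error exceeds 7%.

**Screening.** T2-weighted images taken one hour after surgery separate successful from failed infusions. Bright volume will be calculated as summed areas times slice spacing. It will serve only for inclusion, since it averages around fivefold the final lesion, with no dependable conversion for individuals.

**Local verification.** Because outcomes are not uniform across laboratories, pilot NMDA and vehicle rats will be scanned at one and 24 hours. Adjacent sections will be traced blind in both stains, with disputed tissue inspected at high magnification. The resulting scan cutoff will be tested in new animals.

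**Decision.** Once that cutoff is confirmed, NMDA rats below it will be excluded as likely failures, and cohorts will be compared on NeuN volume.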